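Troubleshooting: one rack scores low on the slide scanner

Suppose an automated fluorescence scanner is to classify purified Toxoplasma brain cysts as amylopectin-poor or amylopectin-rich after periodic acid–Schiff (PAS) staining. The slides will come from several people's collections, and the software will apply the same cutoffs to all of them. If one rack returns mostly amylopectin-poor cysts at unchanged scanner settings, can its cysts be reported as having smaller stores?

**Check first.** Find out how each rack was fixed and stored. Purified mouse brain cysts of one type II line, three to eight weeks into infection, give less PAS fluorescence after fixation and storage in −20 °C methanol than after paraformaldehyde and refrigerated buffer. Identical scanner settings do not remove this difference, and fixed cutoffs turn weaker staining into a lower class.

**If preservation differs.** Split the data by method and do not combine intensities or class counts. The gap between racks cannot be taken as a difference in stores. A series kept wholly in methanol remains useful for its overall course through infection.

**If preservation matches.** Dimness alone is no evidence of faulty fixation. Signal also rises and falls over infection when paraformaldehyde is used throughout, so look at the harvest week.

**For the next collection.** Give every contributor the same instruction: fix mounted cysts with 4% paraformaldehyde in phosphate-buffered saline (PBS) for 30 minutes, then leave them in PBS at 4 °C until staining.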